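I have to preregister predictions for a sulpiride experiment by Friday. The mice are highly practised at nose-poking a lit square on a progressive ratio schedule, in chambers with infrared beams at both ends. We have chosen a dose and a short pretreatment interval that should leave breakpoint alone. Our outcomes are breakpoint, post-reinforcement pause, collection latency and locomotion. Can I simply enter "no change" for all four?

Write two predictions. For breakpoint, pause and collection latency, predict little or no change. For locomotion, predict a decrease, with a quarter to a third as a loose planning figure.

Your first three outcomes all reflect a heavily rehearsed routine. Such behaviour can withstand marginal dopamine antagonism while unprompted movement around the chamber declines. Training may be what protects it, although that explanation is unconfirmed and the size estimate rests on little evidence. A pilot will show whether the ordering holds in your mice.

Define locomotion as beam breaks divided by session duration, calculated separately for each end of the chamber. Totals would confuse how much a mouse moved with how long it kept working. Specify within-mouse comparisons against vehicle days scheduled for this drug.

Register the interpretation too. Lower rates with a stable breakpoint will count as a drug effect, and normal latencies will not be taken as proof of normal movement. Should you later want to shift breakpoint, try a longer pretreatment interval before a larger dose.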